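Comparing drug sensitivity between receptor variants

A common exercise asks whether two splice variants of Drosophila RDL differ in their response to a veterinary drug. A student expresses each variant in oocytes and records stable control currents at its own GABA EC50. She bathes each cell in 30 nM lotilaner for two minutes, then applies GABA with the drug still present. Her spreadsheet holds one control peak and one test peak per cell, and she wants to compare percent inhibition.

A ratio of test to control current is suitable for this comparison. Before relying on one test peak, consider how the drug reached the receptor. When lotilaner and a low concentration of GABA arrive together at fly RDL that has never met the drug, the opening response can exceed control by about a third, and inhibition shows only in later responses. A lone peak would then give the wrong sign. The student's cells spent two minutes in lotilaner before the test, so that overshoot is not expected, and the standard calculation applies.

First, inspect the recordings. Apply the same limits for leak, voltage error and baseline drift to both variants, and confirm that control and test solutions contained equal amounts of solvent.

Second, measure each peak from the holding current immediately before it. Use the last stable drug-free response as the control.

Third, calculate inhibition for each oocyte as 100 × (1 − test peak / control peak). Normalizing within a cell allows for differences in receptor expression.

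Fourth, plot every cell's value by variant, marking the batch of oocytes from which it came. Each oocyte contributes one observation.

Fifth, estimate the difference between the group means and its 95% confidence interval. Welch's method is suitable for two independent groups. If several batches were used, include batch in the analysis.

Finally, state the drug concentration, the incubation time and the GABA concentration used for each variant. Testing each at its own EC50 makes the levels of activation comparable.

The result describes sensitivity to 30 nM lotilaner after two minutes. To express a difference as a shift in IC50, the student should repeat the same incubation across a range of concentrations and fit an inhibition curve for each variant.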